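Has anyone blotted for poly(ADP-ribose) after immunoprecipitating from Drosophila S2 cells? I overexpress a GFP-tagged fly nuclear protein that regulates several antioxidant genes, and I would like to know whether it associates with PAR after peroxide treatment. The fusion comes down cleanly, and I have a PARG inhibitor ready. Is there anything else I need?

You need evidence that those cells still make PAR. In human cells, surplus CHD6 suppresses peroxide-induced PAR despite PARG inhibition, leaving little to co-precipitate. Whether your protein does so is unknown.

Compare total PAR between fusion and GFP-only cultures, with and without peroxide, keeping PARG inhibited. Proceed if induction is intact. Otherwise, incubate untreated extracts, containing PARP and PARG inhibitors, with biotin-PAR on streptavidin beads and blot for GFP. Include biotin-only beads, GFP alone and a known binder. Specific capture demonstrates association, which may be indirect.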